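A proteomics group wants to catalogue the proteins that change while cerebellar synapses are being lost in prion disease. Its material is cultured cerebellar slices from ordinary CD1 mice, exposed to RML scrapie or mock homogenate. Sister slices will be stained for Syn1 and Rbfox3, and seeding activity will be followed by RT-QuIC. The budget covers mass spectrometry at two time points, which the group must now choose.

Derive the dates from two successive intervals. First, prions accumulate at about the living mouse's pace, tenfold every 11–12 days, levelling off near day 77. Second, neurons endure that load for some time before measurable loss appears. Therefore:

Earliest useful harvest ≈ plateau day + lag ≈ 77 + 63 = day 140.

Collect then and on day 168, which good cultures can reach. Sampling at peak load omits the second term and would mainly describe infection before detectable degeneration. The lag is provisional, so confirm reduced staining against age-matched mocks before submitting samples.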